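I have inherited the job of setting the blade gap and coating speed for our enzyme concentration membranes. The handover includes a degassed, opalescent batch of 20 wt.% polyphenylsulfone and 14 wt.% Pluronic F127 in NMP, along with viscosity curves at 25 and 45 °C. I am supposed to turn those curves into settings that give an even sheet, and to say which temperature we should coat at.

That opalescence matters before any settings do. This composition has two phases from 20 °C to about 200 °C, so both curves describe separated material, and heat won't fix it. I'll put the closed bottle at about −16 °C, tolerate any gelling, and let it recover to 20–25 °C by itself. Overnight is only my guess, so I'll check different holds on aliquots. The cleared liquid will be metastable, usable because it demixes slowly. I'll remeasure viscosity on it and coat promptly at room temperature. Thinning it at 45 °C risks undoing everything.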